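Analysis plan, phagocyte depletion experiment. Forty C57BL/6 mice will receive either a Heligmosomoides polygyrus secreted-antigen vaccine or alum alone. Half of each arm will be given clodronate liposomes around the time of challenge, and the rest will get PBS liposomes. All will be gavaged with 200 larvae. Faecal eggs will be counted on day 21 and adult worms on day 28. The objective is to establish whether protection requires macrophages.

The primary contrast will be adult burden in vaccinated clodronate versus vaccinated PBS mice, with a 95% confidence interval. A depletion-by-vaccine interaction needs four largely intact groups and will be fitted only if they remain. Larvae leaving the gut wall on days 7–9 can cause fatal bleeding when phagocytes are impaired. Vaccination can spare CCR2 knockouts, but clodronate may kill over half of even vaccinated animals.

Because the evidence is limited, a pilot will include vaccinated, unvaccinated and uninfected depleted mice. Weight, pallor, posture and faecal blood will be scored against agreed humane endpoints on days 6–10, and casualties necropsied.

Pilot deaths will trigger matched sampling on days 5–6, which measures establishment and intestinal depletion but precedes expulsion. Any reduced dose will be piloted and applied to every arm.

Protection will be 1 − (vaccinated mean / alum-PBS mean), with that denominator stated. Survival will accompany all counts, including live worms in the gut wall. Lost arms will be marked unavailable, and estimates from few survivors, including the primary contrast, flagged as potentially biased.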